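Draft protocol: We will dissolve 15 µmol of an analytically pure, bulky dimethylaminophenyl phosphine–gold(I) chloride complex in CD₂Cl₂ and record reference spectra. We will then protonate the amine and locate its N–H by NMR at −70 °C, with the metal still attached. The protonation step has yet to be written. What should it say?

Comments: Impurities won't upset the stoichiometry, given the analytical purity. Acidifying a metal halide complex can dismantle it, however, if the metal lets go easily and precipitates. The silver analogue loses AgCl to triflic acid and calls for cold HCl, whose chloride probably retains the metal as P–AgCl₂⁻.

That route depends on silver's lability and the precipitation of its chloride. Your metal is gold, which grips phosphorus much more firmly, and for which a strong acid with a weakly coordinating anion can work. Make the conventional choice.

1. Cool the solution over dry ice.
2. Add 15 µmol of triflic acid and mix.
3. Acquire at −70 °C, and assign the N–H by ¹H–¹⁵N HSQC.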